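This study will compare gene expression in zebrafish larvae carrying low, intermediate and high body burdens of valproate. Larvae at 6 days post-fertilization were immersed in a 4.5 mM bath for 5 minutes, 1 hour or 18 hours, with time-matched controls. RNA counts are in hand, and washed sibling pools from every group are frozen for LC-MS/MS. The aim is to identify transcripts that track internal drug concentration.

Labeling the overnight group "high" could misorder the exposures, because uptake and elimination can change in larvae this old. We anticipate levels near 1 : 3 : 1 in time order, all around 1–3% of the bath. Since laboratories disagree on this pattern, we will first assay the sibling pools, calibrating in larval matrix over 0.1–10% of the bath concentration. Measured levels will then serve as the predictor of expression relative to matched controls. Differences between groups with similar levels may reflect duration, earlier exposure or toxicity.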